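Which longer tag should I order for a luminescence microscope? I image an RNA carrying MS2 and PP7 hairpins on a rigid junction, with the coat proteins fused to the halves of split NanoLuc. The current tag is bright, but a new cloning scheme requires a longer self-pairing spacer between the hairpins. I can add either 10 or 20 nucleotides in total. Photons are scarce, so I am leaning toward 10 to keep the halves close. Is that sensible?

The 20-nucleotide addition is the better bet. Lengthening a helix rotates one hairpin relative to the other, and pointing the reporter halves apart can cost far more light than separating them a little.

Fold both complete tags and count the added base pairs. Your spacer supplies both strands, so expect one pair per two nucleotides. Each pair adds about 33 degrees and 0.28 nm.

Ten nucleotides make five pairs, giving 165 degrees and 1.4 nm. That is nearly a half turn, so expect signal near background, even with flexible protein linkers. Twenty make ten pairs, giving 330 degrees and 2.8 nm. The halves face each other again, and you should recover part of the original signal. Multiplying nucleotides directly by 33 would make the shorter insert look like the full turn.

This rule comes from one scaffold family, so check it before booking the microscope. Test additions from 0 to 24 nucleotides at matched RNA amounts, and divide each reading by that of reporter without RNA. Look for a trough followed by a rebound.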